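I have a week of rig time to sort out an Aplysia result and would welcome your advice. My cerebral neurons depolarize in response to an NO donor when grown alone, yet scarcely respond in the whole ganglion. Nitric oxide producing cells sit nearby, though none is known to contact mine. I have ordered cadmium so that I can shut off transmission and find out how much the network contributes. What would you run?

Blocking transmission is the customary move, but cadmium can also reduce NO synthesis and silence channels that NO regulates, making the outcome ambiguous.

NO spreads without synapses, so those neighbors may have saturated your cells already. Spend the week comparing ganglia pretreated with NO synthase inhibitors against matched vehicle incubations. Start with 1 mM L-NAME and 100 µM 7-nitroindazole for one to two hours, adjusting the duration for your species. Then repeat your usual donor application. If the voltage change approaches the culture response only after inhibition, endogenous NO was probably hiding it.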